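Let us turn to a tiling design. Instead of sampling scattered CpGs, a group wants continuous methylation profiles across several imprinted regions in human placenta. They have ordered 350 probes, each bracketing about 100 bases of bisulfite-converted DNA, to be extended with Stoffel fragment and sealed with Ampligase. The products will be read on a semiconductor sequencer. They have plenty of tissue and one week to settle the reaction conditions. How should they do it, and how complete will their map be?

A quick optimization would crown the tube with the most library, and that tube could be full of empty circles. Changing the sequencer or tiling the probes doesn't alter this, because the competition between correct, empty and chimeric products happens during capture.

You might also reach for the Km and supply micromolar dNTPs. Yet here, more nucleotide can give you fewer inserts. Remember these starting conditions: 5–50 nM dNTPs, 16 hours, about 50 °C. With 100 ng of DNA, copies times targets times gap length comes to roughly 2 fmol. Your 25 µL holds 125 fmol even at 5 nM.

Findings vary among laboratories, so check for yourselves. Take the full probe set through 5, 50 and 500 nM at 50 and 53 °C, and sequence everything. Ask first which conditions give a high share of reads with inserts, and then which of those covers the most tiles. Remove duplicates by molecular identifier and confirm the methylation by another assay.

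And the map? Perhaps half of an unbalanced panel will be usable, with CpG-dense tiles faring badly. For unbroken coverage, consider multiplex amplicon sequencing.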